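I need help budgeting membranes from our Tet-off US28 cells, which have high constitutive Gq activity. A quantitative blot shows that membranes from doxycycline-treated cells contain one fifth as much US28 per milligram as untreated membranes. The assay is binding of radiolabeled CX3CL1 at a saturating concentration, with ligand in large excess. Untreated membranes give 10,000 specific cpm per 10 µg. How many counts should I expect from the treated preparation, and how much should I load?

Most people would divide by five, and that is correct here. Expect about 2,000 specific cpm per 10 µg.

That shortcut becomes unreliable when you predict downstream activity from abundant US28. Inositol phosphate production can stay near half after a tenfold loss of protein, probably because a little receptor nearly saturates the signaling machinery. You are measuring saturation binding, which counts sites directly. No amplifying step lies between receptor and readout, so counts should follow receptor number, provided a similar fraction of the protein can bind in both preparations.

Start with 10 µg of each preparation in triplicate. Measure nonspecific binding in matched tubes containing excess unlabeled chemokine, subtract it from total binding, and report specific binding per milligram.

If 2,000 cpm is too close to your nonspecific counts for good precision, try 25 µg of treated membranes, which should give about 5,000 specific cpm. Measure nonspecific binding again at that load, and keep bound ligand below about 10% of the amount added.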